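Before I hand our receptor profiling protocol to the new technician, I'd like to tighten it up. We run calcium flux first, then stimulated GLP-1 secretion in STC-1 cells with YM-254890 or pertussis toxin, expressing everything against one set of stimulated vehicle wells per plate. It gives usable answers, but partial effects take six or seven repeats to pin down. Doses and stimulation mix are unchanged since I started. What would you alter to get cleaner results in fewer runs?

I would change the controls first. Give each inhibitor its own basal and stimulated wells, with and without test agonist. One shared vehicle set passes its error into every value, and cannot separate blockade of the receptor from an effect on stimulated secretion itself.

- Match each pretreatment. Overnight pertussis toxin and 30 minutes of YM-254890 need separate, identically handled vehicles.
- Use about six wells for each stimulated reference and three or four per treatment, spread across the plate and away from the edges.
- Check whether your mix contains forskolin/IBMX. In GLUTag cells, even 100 nM YM-254890 suppresses the release it evokes, which can mimic or mask Gq dependence. STC-1 may differ, so compare the mix alone with and without inhibitor. If release drops, try 300 nM phorbol ester (PMA) for that arm, confirming that it is spared and still reveals your receptor's effect.
- Retitrate the stimulation mix to roughly half-maximal release and the agonist to about its EC80 for secretion, since saturation hides partial effects. Calcium potency may not transfer.
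- Confirm full blockade once, typically with 100 nM to 1 µM YM-254890 against a known Gq calcium response and 100 ng/mL pertussis toxin against somatostatin's inhibition of secretion.
- Analyse log-transformed secretion with run as a blocking factor, testing the agonist by inhibitor interaction. Count independent runs as your n.

Try that analysis on your existing data, since it shows where the noise lies. Large scatter within plates calls for more wells or gentler washing, while effects that vary between days call for a fixed passage range, seeding density and timing.

The retitration would make a good first job for the technician, and gives you a minimum fold stimulation for accepting future plates.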